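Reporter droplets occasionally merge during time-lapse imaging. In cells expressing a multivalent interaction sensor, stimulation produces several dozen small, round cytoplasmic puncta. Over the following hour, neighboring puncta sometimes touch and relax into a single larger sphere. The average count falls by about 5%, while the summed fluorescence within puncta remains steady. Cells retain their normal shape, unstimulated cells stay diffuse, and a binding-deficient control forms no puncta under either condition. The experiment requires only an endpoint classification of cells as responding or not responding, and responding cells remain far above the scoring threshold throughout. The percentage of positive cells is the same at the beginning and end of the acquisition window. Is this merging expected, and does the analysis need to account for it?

The merging is expected, and your endpoint analysis needs no correction. Multivalent sensors often form liquid-like droplets that fuse on contact and round up. Fusion lowers the count while conserving the material within puncta, which matches your 5% decline and steady summed fluorescence.

Responding cells stay well above threshold, the percentage positive is unchanged and both controls remain diffuse, so the classification is unaffected. Keep the current threshold and score all conditions at the same time after stimulation.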